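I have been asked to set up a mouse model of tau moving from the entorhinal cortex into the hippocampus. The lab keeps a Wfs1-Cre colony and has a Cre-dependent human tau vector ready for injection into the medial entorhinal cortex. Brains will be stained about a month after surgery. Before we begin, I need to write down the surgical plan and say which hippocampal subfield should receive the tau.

My first thought is CA1, since Wfs1 neurons project there, but the destination also depends on how deep I inject. At AP −4.85 and ML +3.45 mm, DV −3.3 gives CA1-selective spread, while DV −3.7 sends tau to the dentate and labels CA1 more weakly. I will therefore write the coordinate and prediction together: −3.3 for CA1. This rule has only slim support, so I will first try a Cre-dependent reporter at both depths and see where the axons terminate. Later I will verify placements blind to outcome and analyze any ventral ones separately.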